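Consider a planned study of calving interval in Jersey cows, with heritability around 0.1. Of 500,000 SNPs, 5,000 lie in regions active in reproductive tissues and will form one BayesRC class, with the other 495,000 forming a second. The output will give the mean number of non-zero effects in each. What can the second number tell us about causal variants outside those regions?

Compare that number with fits to simulated traits whose causal variants all lie in the reproductive class. The reason follows from how it is produced.

At each iteration, BayesRC assigns every SNP to a zero or non-zero component. The mean outside count is therefore C = 495,000 × p, where p is the average posterior probability that an outside SNP is non-zero.

Non-causal SNPs contribute to p too. A value of just 0.004 gives nearly 2,000 effects, and simulated cattle traits can reach such counts with nothing causal outside.

So write the expected count as C(f), where f is the true fraction of causal variants outside. A literal reading assumes C(0) = 0, whereas C(0) must be estimated. Simulate several traits with f = 0 on these cows' genotypes, matching heritability and sample size across plausible effect numbers and sizes, and refit identically. Then raise f stepwise and report every value that reproduces the data.

If the real count resembles C(0), claim neither missed variants nor full capture. If it is much larger, treat the difference as possible outside signal.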